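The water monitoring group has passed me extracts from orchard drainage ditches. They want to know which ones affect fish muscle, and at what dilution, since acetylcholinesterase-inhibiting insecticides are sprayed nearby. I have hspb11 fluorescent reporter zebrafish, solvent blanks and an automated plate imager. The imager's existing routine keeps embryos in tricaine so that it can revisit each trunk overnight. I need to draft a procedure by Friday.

The usual routine would keep the embryos still throughout exposure, and that could make contaminated water look clean. This reporter appears to follow muscle hyperactivity, and tricaine abolishes its response to acetylcholinesterase inhibitors. Even mild heat fails to induce it if tricaine is present for the heating hour. Above all, then, my embryos must stay unanesthetized until readout.

First, I'll set up extract and solvent blank, each with and without about 640 μM tricaine, using 20–30 embryos per group. Exposure will run from 9 to 48 hours post-fertilization in wells that allow movement. Once the embryos can move, I'll look for extra twitching.

At 48 hours I'll immobilize the unanesthetized groups, orient every embryo alike and measure trunk fluorescence, taking muscle and notochord together.

Next I'll divide each extract mean by the blank mean from the same anesthetic condition. An extract that works through activity should exceed one without tricaine and sit near one with it. I shouldn't expect much beyond threefold.

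For the dilution series, I'll use a 1.5-fold threshold, provided it clears the scatter among blanks. I'll allow a bell-shaped fit, find the concentration that first reaches the threshold and compare it with the concentrations that kill embryos.

Damage needs its own measurement, so I'll inspect birefringence under polarized light. Long tricaine exposure lowers that by itself, and I mustn't blame the ditches for it. If the twitching is ambiguous, I can look for taller or more frequent spikes with a muscle calcium indicator in unanesthetized embryos.

Finally, my report must say that a flat signal can miss substances that impair movement without overexciting muscle. I don't know how these mixtures will behave, and tricaine may have other effects, so any firm claim about mechanism will need a second way of paralyzing the embryos.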